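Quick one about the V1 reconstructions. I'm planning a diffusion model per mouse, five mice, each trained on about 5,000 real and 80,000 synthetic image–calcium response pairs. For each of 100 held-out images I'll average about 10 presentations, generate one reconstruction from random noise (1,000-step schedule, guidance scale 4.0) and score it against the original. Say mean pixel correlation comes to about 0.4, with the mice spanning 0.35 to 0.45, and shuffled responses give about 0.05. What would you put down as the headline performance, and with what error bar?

I'd put down a pixel correlation of 0.40 ± SD across five mice, probably about 0.04 given your range, against 0.05 for shuffled responses. Show all five points and state that it uses responses averaged over about 10 presentations.

The mouse is your independent replicate, so average the 100 scores within each animal first. The starting noise can change an individual reconstruction, but each mouse's mean covers 100 random draws. Even a generous seed-related SD of 0.15 per image would shrink to roughly 0.015 in that mean. That is tiny beside the 0.35 gap over shuffled responses, and it is already included in your spread between mice.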